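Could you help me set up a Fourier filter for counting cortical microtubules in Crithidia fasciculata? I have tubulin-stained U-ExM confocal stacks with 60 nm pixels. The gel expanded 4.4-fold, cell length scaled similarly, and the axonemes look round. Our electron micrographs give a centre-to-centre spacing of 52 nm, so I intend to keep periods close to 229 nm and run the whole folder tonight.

Measure the period before you run the folder, because that filter could discard your microtubules. In Trypanosoma brucei, corset microtubules end up about 300 nm apart, an apparent sixfold expansion, even when the gel, cell length and round axonemes indicate about 4.7-fold. Your checks therefore cannot calibrate the cortex. Crithidia may behave differently again, so it needs its own value.

Pick about ten flat patches near the coverslip and average only the planes containing the array. Fourier-transform each patch and search perpendicular to the stripes over 0.8–2 times your prediction, or roughly 180–460 nm. This wide search matters most.

Note the limits of the strongest band, using period = 1/frequency. Inverse-transform the band and check that the stripes return, then inverse-transform the remainder and check that they largely disappear.

Centre tonight's filter on the measured mean, making it wide enough to cover the variation among patches. Finally, divide that mean by 52 nm and report the result as the apparent local expansion, beside the gel's 4.4.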